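Nifedipine's job is to reveal whether a cell's calcium signal comes through L-type channels. In some fibroblasts, however, it raises calcium by itself, possibly through a calcium-sensing receptor. Take your baseline after adding it, and the next response can look smaller, as though channels had been blocked. While you wait for an inhibitor to work, it may be altering the very state you meant to observe.

That brings me to your project.

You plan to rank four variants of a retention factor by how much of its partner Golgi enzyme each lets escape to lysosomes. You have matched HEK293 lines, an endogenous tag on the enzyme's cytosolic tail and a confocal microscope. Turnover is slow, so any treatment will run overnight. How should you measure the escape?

You will need to preserve the enzyme without disturbing its journey, or you too will measure a state of the drug's making. The customary choice, bafilomycin, risks being your nifedipine, because the pump it inhibits also acidifies the Golgi. Overnight, it can leave rescued enzyme in the Golgi itself, apparently unable to exit. A badly defective variant could then rank as healthy.

Leave it out, and prepare two sets of each line, including wild type. Give one E64d, leupeptin and pepstatin A for 24 hours, and keep the other untreated. Isolate lysosomes, check for Golgi contamination, and blot for the tag, keeping the small fragments that staining can miss. Normalise to a lysosomal membrane marker. Consult both sets before ranking anything, since digestion can make heavy delivery look slight.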